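A black pellet of B16F10 mouse melanoma cells warns that the culture has been crowded. Injected in the usual number, and with excellent viability, such cells still give fewer or smaller tumours, probably because they have shifted toward a slower-growing state.

Cells raised on abundant glucose can show almost no disulfide-linked p53 protein after peroxide treatment, even when treated in plain buffer. Their earlier diet probably fuels the removal of those bonds.

In both cases, what came before the test helps to decide its result.

**Exercise**

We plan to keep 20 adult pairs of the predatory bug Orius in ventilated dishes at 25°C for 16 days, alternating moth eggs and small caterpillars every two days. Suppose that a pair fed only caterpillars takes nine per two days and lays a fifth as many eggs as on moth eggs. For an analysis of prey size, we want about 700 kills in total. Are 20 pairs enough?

**Solution**

The consumption figure comes from animals with a different past from ours. Physiological states outlast the conditions that produce them, so identical dishes needn't give identical responses. Here the moth eggs, like the crowding or the glucose, are gone when measurement starts, but their effect remains. Nine is the appetite of chronically underfed bugs, and multiplying it by four periods and 20 pairs promises 720 kills that we won't get.

Orius given rich food every other period largely waits out the gaps, probably on reserves. It takes about a third as many caterpillars, even with nothing else available. Using a factor of 0.3, expect 9 × 0.3 × 4, or about 11 kills per pair, and only about 220 altogether. Provisionally plan on 65 pairs. Because the factor rests on limited evidence, pilot several cycles, counting surviving prey at every change and correcting with predator-free dishes, before fixing the number of pairs.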